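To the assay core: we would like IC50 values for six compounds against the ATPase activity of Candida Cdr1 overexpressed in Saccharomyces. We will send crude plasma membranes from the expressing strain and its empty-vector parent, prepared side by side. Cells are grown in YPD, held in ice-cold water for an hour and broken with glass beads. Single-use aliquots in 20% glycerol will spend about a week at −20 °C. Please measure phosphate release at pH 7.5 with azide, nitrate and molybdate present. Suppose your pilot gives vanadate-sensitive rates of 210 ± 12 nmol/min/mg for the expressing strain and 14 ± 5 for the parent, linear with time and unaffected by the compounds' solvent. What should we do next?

Your pilot gives 210 against 14 nmol/min/mg, so about 196, or 93% of the vanadate-sensitive rate, depends on expressing Cdr1. That is a generous window, provided the preparation has not created it artificially.

Vanadate also inhibits Pma1, the abundant plasma membrane proton pump, which makes it the obvious impostor. However, the hour in cold water starves the cells of glucose and lets Pma1 relax toward its less active state, and pH 7.5 is well above its optimum. The parent went through the same treatment and shows how little remains. Overexpression could shift Pma1 levels somewhat, but a fifteenfold rise is implausible.

Crude membranes also carry mitochondrial ATPase, vacuolar ATPase and phosphatases, which azide, nitrate and molybdate suppress. Could those additives, the bead beating or a week at −20 °C harm Cdr1? They might cost some activity, but plenty survives, glycerol protects the membranes, and single-use aliquots avoid repeated thawing. Glycerol carried into the reaction will be the same at every dose. Linearity argues against ATP depletion or enzyme decay during the measurement, and the solvent has already been cleared.

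That leaves the six compounds, which the pilot has not met. A colored or precipitating compound could distort the phosphate readout and mimic a change in activity. Nothing suggests that yours do, and this can be covered on the same plates without delaying anything.

We should now run the dose-response measurements with the preparation unchanged. Use about ten concentrations per compound in triplicate, at fixed ATP, protein and solvent, within the linear time range. Subtract the parent's vanadate-sensitive rate, normalize to solvent alone and fit the curves, reporting IC50 values for those ATP conditions. As the one added check, include a phosphate standard containing each compound at its highest concentration, without membranes. I am quite confident that this assay reports Cdr1 activity, though whether all six compounds inhibit it remains to be seen.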